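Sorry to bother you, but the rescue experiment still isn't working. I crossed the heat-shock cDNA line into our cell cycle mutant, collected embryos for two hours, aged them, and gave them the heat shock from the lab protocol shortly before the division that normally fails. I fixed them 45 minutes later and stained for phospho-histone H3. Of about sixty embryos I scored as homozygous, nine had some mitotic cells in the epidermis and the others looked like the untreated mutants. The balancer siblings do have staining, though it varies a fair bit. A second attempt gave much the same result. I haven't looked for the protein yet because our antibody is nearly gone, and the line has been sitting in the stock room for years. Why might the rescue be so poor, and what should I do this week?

My best bet is timing. A two-hour collection is broad compared with the window for one division, heat shock itself delays mitosis, and phospho-histone H3 only catches cells dividing at the moment of fixation. The variable sibling staining fits that, and you may be missing rescue that happens later. The nine positives are encouraging, provided untreated mutants of the same stage never show such cells.

Next most likely is that many embryos lack the transgene. Write out the cross today: if only one parent carries a single copy, only half can be rescued. PCR about ten individual flies from the old stock with primers spanning the promoter and cDNA, in case it is mixed or mislabeled. Weak induction is the third possibility. Also recheck the genotyping of your nine on the existing slides, since a faint balancer marker could make siblings look like rescued mutants, and see whether they share a stage, which would support timing.

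This week, discard an hour's prelay to clear retained eggs, then make 30-minute collections and age them at 25 °C. Shock the embryos in a thin layer, in a mesh basket in a 37 °C water bath, for 20 to 30 minutes. Fix after 30, 60, 90 and 120 minutes of recovery. Include unheated embryos from the same cross and heated mutants without the transgene. Score blind, and count epidermal nuclei in a fixed area at the last time point, because increased density records divisions you missed.

Save the antibody for now. Test induction by RT-qPCR on heated and unheated embryos, or by in situ hybridization, which also shows what fraction respond. If the RNA is absent, get a fresh line. If it is strong but rescue stays poor, try shocking 30 to 60 minutes earlier or giving two pulses, and spend the antibody on one western. If mitoses come late and scattered, try 30 minutes at 35 °C, since cells may recover unevenly from the general transcription block at 37 °C. The benefit in embryos is uncertain, so run both temperatures together and recheck induction. Should those fail too, a UAS construct with a striped driver such as prd-GAL4 avoids heat and provides an internal control.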